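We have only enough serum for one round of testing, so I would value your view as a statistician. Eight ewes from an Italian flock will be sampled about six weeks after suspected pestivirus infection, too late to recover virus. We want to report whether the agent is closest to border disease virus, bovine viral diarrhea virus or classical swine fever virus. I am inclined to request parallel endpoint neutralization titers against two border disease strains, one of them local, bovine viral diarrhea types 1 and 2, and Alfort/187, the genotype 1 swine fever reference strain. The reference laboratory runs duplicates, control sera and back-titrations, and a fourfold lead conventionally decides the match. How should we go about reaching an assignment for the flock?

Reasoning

Each titer will tell us how far a serum can be diluted and still block one particular isolate. Duplicates and back-titrations keep technical error near one twofold step, so a fourfold lead repeated across eight ewes is unlikely to be noise. Timing is also acceptable, since neutralizing antibodies are well developed by six weeks. Earlier infections could broaden some responses, but comparing titers within each ewe should expose that as ties or disagreement.

The harder step is going from the winning isolate to a species. Neutralization depends mainly on the variable E2 protein, and titers against strains of one species can differ fourfold or more, which is our entire deciding margin. Border disease gets two chances to match, one of them local, and bovine viral diarrhea gets two. Swine fever gets only one old genotype 1 strain, although recent European strains have mostly been genotype 2.

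Would that matter in sheep? With ordinary border disease, probably not. But Italian small ruminants also harbor pestiviruses, including Tunisian-like viruses, that are genetically closer to swine fever, and these need not resemble Alfort/187 most. If a serum gave 512 against local border disease and 128 against Alfort, we would call it border disease. Yet that same serum might reach 2,048 against a genotype 2 strain, reversing the answer, and we would have none left to find out. We cannot call this the likeliest outcome, but it is plausible enough to cover in our only round.

We should therefore add a genotype 2 swine fever strain to the parallel run, starting at a slightly higher dilution if volume is tight. We then compare each ewe's best titer per species and assign the flock where a fourfold lead is consistent, otherwise leaving it unresolved. The result should be worded as antigenically closest among the strains tested, because a swine fever lead, while requiring prompt notification of the veterinary authorities, could well reflect a related sheep virus.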